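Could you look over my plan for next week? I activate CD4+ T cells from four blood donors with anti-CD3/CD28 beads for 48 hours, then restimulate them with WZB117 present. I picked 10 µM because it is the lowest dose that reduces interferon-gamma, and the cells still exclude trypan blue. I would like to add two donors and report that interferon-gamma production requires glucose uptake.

Your 10 µM dose sits where WZB117 can suppress respiration: in these cells, expect oxygen consumption to fall from 1 µM, while full glycolytic blockade takes about 100 µM. Survival therefore cannot establish selectivity. Evidence is limited and mixed, so check your own cells. Titrate 1–100 µM against vehicle, reading oxygen consumption in glucose-free medium with glutamine, then acidification after adding glucose. Keep only a dose that strongly inhibits glycolysis while sparing respiration and viability. Probably none will, in which case test interferon-gamma by withdrawing and restoring glucose.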